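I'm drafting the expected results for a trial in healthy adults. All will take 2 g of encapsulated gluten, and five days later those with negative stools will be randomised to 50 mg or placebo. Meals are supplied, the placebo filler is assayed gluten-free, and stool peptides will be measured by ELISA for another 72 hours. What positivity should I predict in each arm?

A contaminated placebo would be the usual fear, but your filler is tested. Notice instead that both arms inherit an earlier exposure, judged finished because it has stopped showing. An on-and-off signal can restart without any new input. Your opening dose can thus lift both arms, making the small capsule seem more detectable and placebo recipients seem to have cheated.

Stool peptides can rebound a week or more after 2 g, despite several negative days, at concentrations resembling those after 50 mg. Delayed release from the gut is a possible explanation. Predict some placebo positives, although their frequency is poorly known, and roughly three quarters in the active arm. For illustration, 20% carryover turns a true 70% into 76%.

Sample both arms identically. With active-arm positivity q and placebo positivity c, estimate true detection as (q − c)/(1 − c), assuming independence. Report that as a group estimate only, because days five to eight lie inside the first dose's window and no individual positive can be pinned on the second.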